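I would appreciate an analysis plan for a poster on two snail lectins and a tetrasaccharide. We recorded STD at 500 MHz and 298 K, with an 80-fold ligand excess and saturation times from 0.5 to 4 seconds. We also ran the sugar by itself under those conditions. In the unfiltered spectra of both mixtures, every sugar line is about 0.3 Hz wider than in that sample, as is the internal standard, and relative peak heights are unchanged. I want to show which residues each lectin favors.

Your data are suitable for two conventional percentage maps.

What would have changed my advice is a subset of sugar peaks collapsing when a lectin was added. Protons that shift strongly on binding can become too broad to yield STD, so a map may omit the very residue being recognized. Such a lectin needs a qualitative description that includes the broadened positions as likely contacts.

In your samples, the slight widening is shared by all the sugar lines and the internal standard, and no peak has shrunk relative to the others. That points to a small difference in shimming or viscosity. It identifies no epitope and conceals no residue.

I would organize the work as follows.

1. Process each on-resonance and off-resonance pair with the same phasing, baseline treatment and window function. Choose well-separated signals from all four residues wherever possible.
2. Divide the difference intensity by the off-resonance intensity for each signal, giving STD = (I_off − I_on)/I_off. Both intensities come from the same tube, so the extra 0.3 Hz needs no correction.
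3. Plot these fractions against saturation time, fit a rising exponential, and take its slope at time zero. This limits distortion from unequal longitudinal relaxation, which matters most at your longer times.
4. Assign 100% to the steepest slope for the first lectin and scale its other protons accordingly. Repeat independently for the second lectin.
5. Color two drawings of the sugar using the same percentage bands. Where a residue has visible, sharp peaks but no difference signal, write "no contact detected."
6. Base the poster's conclusion on differences between the maps that exceed the fitting uncertainty.

You can read high values as closer contact and low values as less contact in the normal way. In the caption, give the saturation conditions and state that neither lectin caused selective broadening.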